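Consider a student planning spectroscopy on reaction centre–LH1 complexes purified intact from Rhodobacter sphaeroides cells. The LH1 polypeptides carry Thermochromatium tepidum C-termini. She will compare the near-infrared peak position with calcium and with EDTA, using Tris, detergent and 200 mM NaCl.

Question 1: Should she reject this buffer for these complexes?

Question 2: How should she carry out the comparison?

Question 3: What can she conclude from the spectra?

Answer 1: A hurried verdict would reject the buffer by confusing the survival of a complex with its formation. The concern about salt arises when this chimera is reconstituted from separate polypeptides and pigment. In that setting it assembles weakly without calcium near 0.02 M ionic strength, and calcium-free assembly can fall below detection near 0.06 M. Such work calls for low salt, since calcium could otherwise seem essential.

Her complexes were assembled in cells and purified intact. They can keep their LH1 band in 200 mM NaCl with either calcium or EDTA, and no step in her plan asks them to assemble again. The buffer is suitable.

Answer 2: She should make an ordinary paired measurement.

First, she dilutes one preparation in her buffer until its absorbance lies within the instrument's linear range, keeping the detergent concentration constant.

Second, she divides it into an untreated portion, a portion with CaCl₂ and a portion with pH-adjusted EDTA, making the final volumes equal. Staying with Tris avoids the calcium precipitation that phosphate would cause.

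Third, she holds all portions at the same temperature in dim light and scans each against its matching blank.

Finally, she repeats the scans until the spectra are steady, then compares the position and height of the LH1 peak.

Answer 3: She can conclude how adding or removing calcium affects the spectrum of an existing complex. A band that persists in EDTA shows that the complex survives that treatment. Whether free polypeptides can come together without calcium is a separate question, which belongs to a reconstitution experiment. For the peak positions she wants, she should keep the 200 mM NaCl and proceed.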